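Dear student,

Endosomes carrying the enzyme IRAP can almost vanish from immune cells depleted of Sec22b, possibly through misrouting, while routine markers look normal. The depletion is meant to block a different delivery route, which may then be blamed for the whole fall in antigen presentation. One intervention can remove two functions unnoticed.

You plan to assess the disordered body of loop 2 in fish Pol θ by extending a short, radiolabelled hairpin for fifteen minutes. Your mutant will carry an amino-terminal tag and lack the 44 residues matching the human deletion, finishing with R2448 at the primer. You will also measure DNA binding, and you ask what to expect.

Your cut likewise takes more than its target. The body is your delivery route, the primer contact is your vanished endosomes, and the binding assay is your reassuring marker. Expect normal binding and very poor extension, perhaps needing a couple of hundred times more enzyme. You would be tempted to call the body essential.

That defect comes from losing R2448, a hinge residue that grips the primer. Keep it while deleting the other 43, and hairpin extension is roughly normal. Please make that add-back, together with a deletion inside the disordered interior and R2448A in the intact enzyme. Titrate them over a thousandfold range and compare the amounts giving equal conversion. If both hinge-sparing deletions work and R2448A is impaired, report the body as dispensable on this hairpin.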